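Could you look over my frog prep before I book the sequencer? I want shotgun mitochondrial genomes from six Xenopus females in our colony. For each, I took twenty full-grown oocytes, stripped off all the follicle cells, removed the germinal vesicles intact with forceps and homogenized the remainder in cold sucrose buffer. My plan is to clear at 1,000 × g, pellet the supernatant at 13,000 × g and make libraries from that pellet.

Your two spins will do. The time to distrust this scheme is when nuclear DNA stays suspended after clearing, as it does in moth thorax homogenates. There the next pellet can be no richer in mitochondrial DNA than the tissue, and you need an intermediate spin, tuned by qPCR, to discard nuclear material before collecting mitochondria.

However, the germinal vesicle is the oocyte's nucleus, and you lifted it out of cells already freed of their follicle layer. The chromosomes were gone before homogenization. An added spin would have no nuclear material to remove and would cost you some mitochondria.

Go ahead as follows.

1. Spin at 1,000 × g for 10 minutes at 4 °C to settle yolk and much of the pigment.
2. Transfer the supernatant, avoiding the floating lipid.
3. Spin it at 13,000 × g for 10 minutes at 4 °C.
4. Extract the pellet and measure the DNA by fluorometry against your kit's minimum input.
5. Index each female separately, sequence, and map the reads to the mitochondrial reference for your species.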